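A hearing scientist might reasonably suppose that an ear giving normal sound emissions retains most of the hair cells that produce them. Aging mice, however, can lose half or more in some regions with little change in emissions, possibly because the rest suffice. A steady output need not mean an undiminished source.

**Exercise**

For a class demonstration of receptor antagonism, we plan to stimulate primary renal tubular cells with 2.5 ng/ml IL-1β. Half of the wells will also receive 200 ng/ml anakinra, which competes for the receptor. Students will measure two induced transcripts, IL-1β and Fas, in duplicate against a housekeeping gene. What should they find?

**Solution**

Ask whether each output can be maintained by a remnant of its input. Blocked receptors match the lost hair cells, and free receptors the survivors. Which transcript behaves like the emissions has to be learned by measurement: IL-1β mRNA keeps climbing with dose, whereas Fas levels off near 0.04 ng/ml. Expect the first to fall as much as tenfold or so and Fas to hold, probably on residual signaling. Students might wrongly infer that Fas bypasses the receptor.

A shared receptor does not imply a shared saturating dose. Have the class dilute IL-1β until Fas induction disappears, then titrate anakinra against the lowest fully inducing dose. They should call the blockade sufficient only when Fas itself approaches baseline in healthy cells.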